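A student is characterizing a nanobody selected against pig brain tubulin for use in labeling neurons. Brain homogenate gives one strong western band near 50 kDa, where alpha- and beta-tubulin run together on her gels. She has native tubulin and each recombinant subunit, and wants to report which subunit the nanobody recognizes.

1. Does one band establish that one subunit suffices?

No. Overlapping partners might reassociate after transfer and restore an epitope that both lack alone. Evidence comes from one histone nanobody, so tubulin needs testing.

2. What should she load?

She should run homogenate, alpha alone, beta alone and the alpha–beta dimer, with matched subunit amounts and unchanged blotting conditions.

3. How should she confirm a dimer-only signal?

She should overlay separately blotted subunits with soluble partner or buffer, wash and probe, looking for partner-dependent signal. Because tubulin refolds poorly, she also needs an ELISA comparing native dimer with each subunit.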